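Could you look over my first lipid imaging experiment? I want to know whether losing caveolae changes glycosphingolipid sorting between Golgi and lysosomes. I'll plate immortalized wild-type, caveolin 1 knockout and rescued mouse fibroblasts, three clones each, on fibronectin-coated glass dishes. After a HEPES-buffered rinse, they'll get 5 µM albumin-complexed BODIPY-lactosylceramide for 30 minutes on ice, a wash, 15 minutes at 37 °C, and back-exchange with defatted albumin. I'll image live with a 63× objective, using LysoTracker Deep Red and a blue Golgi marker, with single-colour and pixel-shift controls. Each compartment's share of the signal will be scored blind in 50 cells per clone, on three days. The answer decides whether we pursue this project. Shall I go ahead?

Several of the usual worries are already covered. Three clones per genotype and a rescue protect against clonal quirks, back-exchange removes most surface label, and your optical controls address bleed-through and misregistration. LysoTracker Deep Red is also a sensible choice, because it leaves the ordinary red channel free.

The harder question is whether you could trust a finding of no difference. Your cells receive only the lipid that binds on ice, and they have 15 minutes to move it. That mostly reports entry and early endosomal traffic, where routes other than caveolae may do much of the work. A defect that builds slowly, or appears only when the cell has a lot of lipid to handle, would be missed, and you might drop a sound project.

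Reasoning identifies that gap but cannot say whether this defect falls into it. There is some experimental evidence, though not much, that it can: brief uptake looks much the same with or without caveolin 1, while hours of continuous loading send the lipid to lysosomes in knockouts and to a Golgi-like pool in wild type. Simply chasing your cold pulse for longer adds no lipid and may not reproduce this. Not every laboratory sees the same result, so test it directly in your cells.

I would go ahead with one addition. Leave 5 µM probe on parallel dishes for three hours at 37 °C, wash, and chase for an hour before imaging all three genotypes. Keep the 15-minute dishes as a control for early trafficking, and judge the project on the loaded ones.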